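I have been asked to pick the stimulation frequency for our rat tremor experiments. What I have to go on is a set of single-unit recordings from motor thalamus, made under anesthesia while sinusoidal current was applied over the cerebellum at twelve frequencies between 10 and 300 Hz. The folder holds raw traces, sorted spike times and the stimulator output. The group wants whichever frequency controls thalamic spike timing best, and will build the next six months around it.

My choice will rest on the peak of a tuning curve, so the score has to be trustworthy there. Cerebellar stimulation often locks thalamic spikes to two phases half a cycle apart, probably because Purkinje cells on opposite walls of a fold are excited in turn and their outputs converge. Those spikes cancel in the ordinary phase-locking value (PLV). Since this happens most at the most effective frequencies, I could end up rejecting the best setting.

First I will subtract a moving cycle-averaged artifact template, because a notch at the fundamental leaves harmonics. I will also compare spike waveforms across phases, since losing spikes at both current extremes can fake two peaks.

Then, for every cell at every frequency, I will plot the N spike phases θ as a histogram and compute PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Doubling brings opposite peaks together. The step that matters most is judging responsiveness from the larger value.

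For independent spikes, that maximum has a 99th-percentile chance level near 2.3/√N. With twelve frequencies to test, I will use a conservative 4.2/√N. Bursts can raise the chance level, so I will check it using false cycle lengths unrelated to the stimulus or its harmonics.

I will label significant responses bimodal only when PLV2 exceeds PLV1, as one sharp peak raises both. Then I will plot both tuning curves and the bimodal fraction, remembering that peaks must be half as wide to score equally on PLV2. Each peak's unwrapped phase should shift with frequency, and the slope in radians per hertz, divided by 2π, should imply a delay of roughly 5 ms.

I will choose the frequency with both curves in view and see whether my choice survives other cutoffs. Tuning under anesthesia may not carry over, so I will ask for confirmation in awake rats.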